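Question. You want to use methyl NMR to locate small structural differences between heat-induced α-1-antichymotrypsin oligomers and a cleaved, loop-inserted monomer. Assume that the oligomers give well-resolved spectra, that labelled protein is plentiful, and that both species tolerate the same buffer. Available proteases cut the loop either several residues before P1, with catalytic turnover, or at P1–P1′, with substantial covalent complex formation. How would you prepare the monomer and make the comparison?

Model answer. Line broadening is the usual concern with oligomers, but these give resolved spectra.

The more consequential matter is that the control can be made in several ways, which yield different molecules. Choosing by yield may build an extra difference into the experiment, and a probe of local environment will report it without revealing which sample is responsible.

In a serpin, the cleavage position sets the length of the strand entering sheet A. In α-1-antitrypsin, Glu-C cuts at P5–P4 and shortens that strand by four residues. Nearby methyl peaks shift by up to about 0.3 ppm, mimicking a polymer interface. An early cut in antichymotrypsin could likewise make the oligomers seem more distinctive than they are, although the size of any effect has to be measured.

The reference should therefore be cut at P1–P1′ despite the loss as complex. For antitrypsin this means chymotrypsin, at about one mole per 1.5 moles of serpin, overnight at 37 °C. For antichymotrypsin, pilot the enzyme, ratio and time afresh to learn whether enough free cleaved protein is recoverable. Quench, purify it away from complex and intact monomer, and verify the bond by mass spectrometry. Prepare the upstream-cut form too, and record all three species under identical conditions. Shifts caused by a short strand should appear against that form and vanish against the P1–P1′ product, which is the one to use for the final map.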